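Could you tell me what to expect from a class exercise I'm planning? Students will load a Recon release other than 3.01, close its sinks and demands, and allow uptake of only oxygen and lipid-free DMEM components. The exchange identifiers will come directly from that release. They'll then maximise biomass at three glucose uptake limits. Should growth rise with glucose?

Mismatched identifiers often spoil these exercises, but yours come from the model itself. The bigger step is making the network self-sufficient. A built-in supply can conceal a missing connection, which only shows when the supply is removed.

In Recon3D 3.01, a triglyceride source conceals that nothing synthesises Rtotal, Rtotal2 or Rtotal3, the generic acyl groups needed for phospholipids. I can't say whether your release shares this. If it does, students will get three zeros and probably blame their medium.

Run it yourself first, and leave it unpatched if it makes phospholipids and grows. If real acyl-CoAs are available but the generic ones aren't, add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, with reversible links from Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA. Check each donor, especially the last, as humans don't synthesise linoleate. Hand out the file once it grows when fed and produces no ATP or carbon when unfed.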